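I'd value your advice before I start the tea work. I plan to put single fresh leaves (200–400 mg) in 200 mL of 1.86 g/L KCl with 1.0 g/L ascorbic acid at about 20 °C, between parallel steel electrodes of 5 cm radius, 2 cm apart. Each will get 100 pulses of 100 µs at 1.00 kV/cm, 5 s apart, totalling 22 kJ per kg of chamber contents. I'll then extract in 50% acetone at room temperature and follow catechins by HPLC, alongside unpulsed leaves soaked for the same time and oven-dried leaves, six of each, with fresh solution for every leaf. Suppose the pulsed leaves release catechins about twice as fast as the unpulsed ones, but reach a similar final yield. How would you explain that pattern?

Let's list what a pulsed leaf experiences that a soaked leaf doesn't. Both spend about eight minutes in the same solution, so wetting and ascorbate exposure should largely cancel. Heating by the current doesn't cancel, so we need its size. Dividing 22 kJ/kg by about 4.2 kJ/kg per degree gives roughly 5 °C, even with no heat loss. Fresh solution prevents accumulation between leaves, and a thin leaf exchanges heat with its bath within seconds, so a substantial hot spot is unlikely. We reach about 25 °C at most, whereas thermal membrane damage needs roughly 45–50 °C. Both groups are then extracted at room temperature, so heat cannot plausibly double the rate.

The other difference is that pulsed leaves could lose catechins before extraction, through leakage or enzymatic oxidation. A smaller remaining pool might reach its plateau sooner. But the exposure is brief, the cuticle slows leakage, and a loss large enough to matter should lower the final yield, which we don't see. Assaying the bath would confirm this.

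Now we consider the field itself. At 1 kV/cm, a cell of roughly 10 µm radius develops around 1.5 V across its membrane, enough for electroporation. The leaf's internal field will differ from the nominal value, but a hundred pulses make permeabilization quite plausible.

So our best explanation is that pulsing opens the plasma and vacuolar membranes, letting solvent in and catechins out sooner. It adds no catechins, and 50% acetone eventually disrupts the membranes of unpulsed leaves too, so both reach the same extractable total. We can proceed as planned, sampling densely at early times, recording the bath temperature and expressing yields on a common dry-mass basis. The soaked leaves are the test of pulsing, while the oven-dried ones provide a process benchmark.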